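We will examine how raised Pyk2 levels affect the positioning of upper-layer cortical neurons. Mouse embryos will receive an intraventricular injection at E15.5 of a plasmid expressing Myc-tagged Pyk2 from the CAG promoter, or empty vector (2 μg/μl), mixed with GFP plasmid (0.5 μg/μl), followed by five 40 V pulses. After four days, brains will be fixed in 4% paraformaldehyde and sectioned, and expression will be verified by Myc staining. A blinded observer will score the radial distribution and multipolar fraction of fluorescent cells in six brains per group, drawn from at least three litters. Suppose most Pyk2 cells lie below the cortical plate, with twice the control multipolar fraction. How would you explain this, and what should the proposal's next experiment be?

Electroporation at E15.5 is well suited to this material, since it labels the progenitors producing upper-layer neurons, and four days lets many control cells enter the plate. Reading position as migration does, however, assume that the labelled cells become neurons and have an intact scaffold to climb.

CAG is active in radial glia as well as their daughters, so an adhesion-regulating kinase could delay differentiation or disturb glial fibres. That deserves a check, but to explain your result it would have to keep most labelled cells as progenitors or substantially disrupt the scaffold. The former should leave many cells in the ventricular and subventricular zones, expressing Pax6 or Tbr2, and the latter should be visible with nestin staining. Multipolar cells accumulating in the intermediate zone would more simply reflect a neuronal defect.

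The method also assumes that GFP marks the cells carrying the test plasmid. Co-uptake is normally high, your fourfold excess of Pyk2 plasmid favours it, and Myc staining checks it. Any GFP-only cells would weaken the phenotype rather than create it.

I would conclude that excess Pyk2 impairs radial migration, most likely by hindering the multipolar-to-bipolar transition, plausibly through altered adhesion and actin regulation. This shows what too much Pyk2 does, without establishing its normal role or distinguishing delay from permanent arrest. Next, compare wild-type Pyk2 with kinase-dead K457A and empty vector, at matched Myc levels, using a neuronal promoter such as NeuroD1. Score the same endpoints and image slices at about E17.5–E18.5 to watch the transition directly. Persistence with neuronal expression would place the defect in the neurons. Loss of the phenotype with K457A would implicate kinase activity, whereas an equal phenotype would point to scaffolding or sequestration of binding partners.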